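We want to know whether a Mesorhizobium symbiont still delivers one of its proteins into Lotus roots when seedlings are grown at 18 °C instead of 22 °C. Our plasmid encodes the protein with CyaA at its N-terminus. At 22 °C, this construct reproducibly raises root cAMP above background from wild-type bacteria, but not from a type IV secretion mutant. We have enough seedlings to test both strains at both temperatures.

The analysis will use the existing construct alone. Reporter placement becomes a concern when an unvalidated fusion reads negative, because some substrates are delivered efficiently only with CyaA at the other end. This particular fusion already shows secretion-dependent delivery, so a second orientation is unnecessary.

At each temperature, we will confirm expression, establish background from uninoculated and CyaA-only roots, and compare wild type with the mutant across independent inoculations. We will report delivery at 18 °C if cAMP reproducibly exceeds background and clearly falls in the mutant.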